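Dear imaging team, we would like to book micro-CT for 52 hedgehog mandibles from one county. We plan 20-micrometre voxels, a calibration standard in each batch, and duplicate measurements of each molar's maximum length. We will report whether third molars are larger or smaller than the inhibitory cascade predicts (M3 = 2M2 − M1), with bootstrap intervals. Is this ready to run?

Thanks for the details. We notice that a broad conclusion will be drawn from one of several defensible readouts. Duplicates and bootstraps stay within that readout, so they can overstate how settled the conclusion is. Geneticists see this when several small sets of species all support weak gene flow, yet an analysis including every species rejects it.

Your duplicate lengths could agree just as reassuringly. If the second molar is broad and the third disproportionately narrow, though, you might announce an oversized tooth whose area is below prediction.

Length and area can point in opposite directions on the same molars, and neither is accepted as more correct. We know of this only in one rodent species, so treat it as something to test in hedgehogs. Please add duplicate maximum buccolingual widths to the order. We will multiply length by width and return D = (M3 − 2M2 + M1)/M1 for both length and area on all 52 jaws. You can then bootstrap each mean and state its direction separately, with its 95% interval.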